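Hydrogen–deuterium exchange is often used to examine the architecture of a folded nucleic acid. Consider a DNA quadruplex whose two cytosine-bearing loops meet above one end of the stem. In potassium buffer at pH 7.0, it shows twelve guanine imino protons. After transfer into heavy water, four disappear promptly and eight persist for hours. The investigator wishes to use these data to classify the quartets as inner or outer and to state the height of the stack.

The meeting of two cytosine-bearing loops is the significant detail. It permits a stacked C•C pair, whose reversible protonation can make the underlying quartet's four iminos invisible before any deuterium is added. The reference spectrum may thus be incomplete. Eight protected protons also hint at two inner layers, and hence four overall.

Establish the count in ordinary water first. Adjust one folded preparation stepwise between pH 4.5 and 9.4 at 25 °C, including 5.0, 5.8 and neutrality. Omit reannealing, which can redistribute conformers. Refrigeration is an unreliable alternative because the loop dynamics may persist.

Select the spectrum with the greatest imino intensity, probably an acidic one, as alkaline spectra suffer solvent exchange. The stack height is A/(4a), where A is the integrated Hoogsteen imino intensity of one conformer and a is its average intensity per resolved proton. Verify the layers through cyclic H1–H8 NOEs before interpreting protection.

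How widely this loss occurs is unknown. The acidic count describes the neutral molecule only if its aromatic fingerprint and conformer proportions survive the titration.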